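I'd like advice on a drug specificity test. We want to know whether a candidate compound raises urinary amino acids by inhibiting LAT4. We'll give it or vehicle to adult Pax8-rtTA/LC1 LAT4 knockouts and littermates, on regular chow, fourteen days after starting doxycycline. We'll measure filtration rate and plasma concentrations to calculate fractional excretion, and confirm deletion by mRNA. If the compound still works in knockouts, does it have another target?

A drug-induced change in filtration would be the common worry, but fractional excretion accounts for that.

I'm more concerned that your negative control is presumed inactive without being measured. When such a control retains activity, it responds much like the positive one, and the effect seems unrelated to what you disabled. Liposome researchers meet a similar trap with the enzyme tPA: supposedly silent inside certain lipid capsules, it still cleaves small substrates, so intact and burst capsules read nearly alike.

Your knockouts are the intact capsules. Although the transcript is largely gone by day 14, about 70% of cortical LAT4 protein remains in the long-lived tubular cells. A perfectly specific inhibitor would have plenty to inhibit, and you might abandon it as off-target.

Test at about five weeks instead, after giving both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Immunoblot each animal's cortex separately from medulla, aiming for about 90% depletion. Start isocaloric 18% and 40% casein groups by day 28, because regular chow exposes little of the genetic defect that your compound should mimic. Even then, a small drug response could reflect the last tenth of the protein. On high protein, a specific inhibitor should push controls toward the knockout's urinary pattern and add much less in verified knockouts.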